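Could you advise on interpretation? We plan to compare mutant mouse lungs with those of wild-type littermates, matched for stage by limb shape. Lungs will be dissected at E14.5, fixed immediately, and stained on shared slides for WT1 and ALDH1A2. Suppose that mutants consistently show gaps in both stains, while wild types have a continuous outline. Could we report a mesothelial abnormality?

Developmental delay would be most reviewers' first question, and your stage matching answers it.

You are judging a cell layer by its labels, which can mislead when tissue has been kept in conditions where their expression changes. These two markers do become unreliable in embryonic lungs grown for about a week at an air-liquid interface, so that even controls can look defective. But that requires time in culture, and your lungs go straight into fixative. At E14.5, both are established mesothelial markers.

So yes, you could report an abnormal mesothelial marker pattern in the mutants. Score coded sections as usual, measure the stained fraction of the perimeter, and compare genotypes with each embryo as one replicate.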